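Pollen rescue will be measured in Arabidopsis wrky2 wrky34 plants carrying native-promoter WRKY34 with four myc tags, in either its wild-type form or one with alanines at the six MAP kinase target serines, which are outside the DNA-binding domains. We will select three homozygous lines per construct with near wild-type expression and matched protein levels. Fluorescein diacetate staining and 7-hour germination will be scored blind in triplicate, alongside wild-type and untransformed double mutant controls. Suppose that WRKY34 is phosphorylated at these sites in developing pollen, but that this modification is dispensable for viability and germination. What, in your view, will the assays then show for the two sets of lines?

The comparison depends on the alanine protein being otherwise functional. Six substitutions could conceivably impair folding or DNA binding, but these lie outside the DNA-binding domains, and MAP kinase sites usually occupy flexible regions that tolerate alanine well. Matching protein levels also removes instability as a source of difference, while three lines per construct guard against insertion effects. General damage is therefore unlikely to affect the outcome.

If phosphorylation is dispensable, both proteins will supply the missing WRKY34 function. Both sets of lines should show similar rescue, with fluorescein diacetate staining and 7-hour germination well above the untransformed double mutant and near wild-type levels, as in a wrky2 single mutant.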